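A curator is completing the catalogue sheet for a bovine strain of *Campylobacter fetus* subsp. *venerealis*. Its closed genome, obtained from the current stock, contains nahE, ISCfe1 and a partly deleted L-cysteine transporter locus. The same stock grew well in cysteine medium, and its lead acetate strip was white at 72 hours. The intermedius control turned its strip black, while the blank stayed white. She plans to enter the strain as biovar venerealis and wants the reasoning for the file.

The meaning of an unstained strip follows from which strains could have produced it. Suppose a strain has probability p of being intermedius before the strip is read, and intermedius goes undetected with probability m. Undetected intermedius then carries weight pm, while true venerealis, assumed never to stain the strip, carries weight 1 − p. The chance that a venerealis call is wrong is thus pm/(pm + 1 − p).

For an uncharacterised field isolate, this can be substantial. Slow H₂S production puts m near one fifth at 72 hours, and p may be high. Such isolates need a reading at five days, followed by transporter PCR if still negative.

Here, however, the genome of this very stock shows the transporter deletion that marks biovar venerealis. That makes p effectively zero, so the expression is effectively zero whatever m may be. There is no slow producer to wait for, and PCR would only detect the deletion again.

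The curator should enter biovar venerealis as planned, citing the sequence and the negative lead acetate test at 72 hours.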